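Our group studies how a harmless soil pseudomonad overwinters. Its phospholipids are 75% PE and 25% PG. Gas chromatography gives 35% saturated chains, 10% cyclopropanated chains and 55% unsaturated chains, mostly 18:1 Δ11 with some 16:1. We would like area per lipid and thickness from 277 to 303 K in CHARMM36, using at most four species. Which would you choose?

Most people would pair palmitoyl with the commonest native kinked chains, but that can make a cold bilayer too ordered. It would raise your saturation from 35% to 50% and remove the assortment of lengths and kink positions that keeps tails fluid.

Correct both problems. To restore saturation, allow lipids with two kinked chains. To make up for the lost assortment, replace Δ11 with oleoyl (18:1 Δ9), whose more central bend disturbs packing more.

I would use 70% POPE, 5% DOPE, 15% DOPG and 10% PG with two cy17:0 cis-9,10 chains. Only POPE contributes a saturated tail, so saturation is 0.70/2 = 35%. The other chain classes and the headgroups also match.

This approach comes from E. coli models, and experience elsewhere is mixed. Check it against a simulation of your complete extract at several temperatures, repeating microsecond runs at 277 K. Area, thickness and trans dihedral fraction should agree in both value and slope, with no extra curvature in the cold. Keep the complete model for any later permeability work.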